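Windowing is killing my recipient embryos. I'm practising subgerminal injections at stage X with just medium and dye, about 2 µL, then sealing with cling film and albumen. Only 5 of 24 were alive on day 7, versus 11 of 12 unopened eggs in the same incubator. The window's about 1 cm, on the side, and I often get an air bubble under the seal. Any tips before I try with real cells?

The trapped air is my best bet, as it's a known cause of losses in eggs windowed at stage X. Your unopened controls largely clear the eggs and incubator.

- Keep air out first. Grind away the shell with the membrane intact, cover it with sterile PBS, and cut through under the drop so liquid gets drawn in. Top up with PBS or thin albumen before sealing.
- Shrink the window to about 5 mm. Overlapping pieces of fresh shell membrane, dried and covered with glue, make a good seal. Resting eggs on their sides for a few hours beforehand brings the blastoderm to the top.
- Inject less, about 1 µL, through a bevelled needle at a shallow angle. Dye should spread under the clear centre, and if it sinks or vanishes you're too deep.
- Keep solutions sterile, incubate at 37.5 to 37.8°C and about 60% humidity, and turn the eggs once the seal is secure.

Next time, compare unopened, window-only and injected eggs, about ten each, candling on days 3 and 7. Deaths in the window-only group implicate the opening or seal, while extra deaths after injection implicate the needle, volume or dye.

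I'd want at least half alive on day 7 before using cells. If you can't get there, try surrogate shell culture, which is more work but gives better access.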